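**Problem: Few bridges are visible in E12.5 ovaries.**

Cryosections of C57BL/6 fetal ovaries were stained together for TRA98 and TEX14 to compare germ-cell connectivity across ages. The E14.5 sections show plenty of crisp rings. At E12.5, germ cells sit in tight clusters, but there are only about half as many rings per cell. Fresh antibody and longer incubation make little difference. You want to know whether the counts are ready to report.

**Likely cause.** Many young bridges have not yet acquired TEX14. Expect it on approximately one bridge in two at E12.5 and on the large majority two days later. Better staining cannot reveal protein that has not arrived.

**Remedy.** Label adjacent sections for RacGAP as well as TRA98 and TEX14, preferably with a membrane stain, and image at intervals of at most 0.5 µm. Build the bridge list from RacGAP while TEX14 is turned off. Keep rings and side-on bars that join two germ cells, and inspect neighboring planes to rule out ordinary midbodies and remnants. Divide by the germ cells in that volume to obtain abundance. Only then grade TEX14, treating patches as positive, and present the positive share as maturity. Keeping only double-positive rings would restore the original error.

**Confirmation.** Similar RacGAP abundance with a rising TEX14 share points to maturation. Almost every TEX14 bridge should also show RacGAP. The expected shares are not widely validated, so measure your own.

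**If no tissue remains.** Call the results "TEX14-positive bridges," explain that maturation alone could produce the difference, and do not infer cyst sizes.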